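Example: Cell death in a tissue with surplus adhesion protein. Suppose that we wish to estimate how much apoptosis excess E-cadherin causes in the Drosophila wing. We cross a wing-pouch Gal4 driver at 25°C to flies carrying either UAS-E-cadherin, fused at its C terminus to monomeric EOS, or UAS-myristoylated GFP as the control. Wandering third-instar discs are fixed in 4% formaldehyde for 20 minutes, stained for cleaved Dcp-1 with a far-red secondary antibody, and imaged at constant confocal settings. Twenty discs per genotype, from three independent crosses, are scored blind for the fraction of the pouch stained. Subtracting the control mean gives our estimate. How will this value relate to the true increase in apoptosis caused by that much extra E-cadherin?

Let's start with what lights up. The antibody recognises cleaved Dcp-1, so we are measuring the area occupied by cells with activated caspase, including corpses not yet cleared. Could anything else give that signal? EOS emits green, or red after photoconversion, and neither it nor GFP should contribute appreciably to a properly configured far-red channel. If extra E-cadherin killed nothing, we would expect sparse specks in both genotypes and a difference near zero.

That assumes the tag is harmless, so let's suppose EOS itself kills cells or makes the cadherin misbehave. To mislead us, it would have to cause a substantial share of the excess death. An oligomerising tag could cluster a membrane protein, but this one is monomeric, and E-cadherin tolerates C-terminal fluorescent proteins well, retaining catenin binding and junctional function. Our control also carries the burden of a membrane-targeted fluorescent protein with the same fold. A large tag effect is therefore unlikely. If the surplus cadherin ties up Armadillo and weakens Wingless signalling, that is part of the effect we want to measure.

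Could we be missing death? Dying cells drop basally, so an apical section would undercount them, but ordinary stacks through the whole epithelium capture them. Clearance means that we see a snapshot in both genotypes.

We should therefore expect the subtraction to give a fair estimate of the increase in apoptosis caused by that much extra E-cadherin, with no substantial inflation from the tag. We report it as additional percentage points of pouch area positive for cleaved Dcp-1 at wandering third instar, rather than as cumulative cells lost.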